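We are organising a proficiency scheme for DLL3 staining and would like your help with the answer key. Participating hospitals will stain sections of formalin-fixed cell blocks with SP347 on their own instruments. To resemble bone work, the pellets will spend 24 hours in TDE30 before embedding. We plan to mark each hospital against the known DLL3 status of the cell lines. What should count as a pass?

A cell line's known status need not match its staining after a day in TDE30. Positive small cell lung cancer lines lose signal. Negative cells can develop membranous staining too, though how strongly, and whether beyond A549, is unknown. Your key could therefore penalise competent hospitals for both misses and false positives.

Establish the key on split material. Fix negative and low-positive pellets, plus comparable tissues, in formalin for 24 hours. Leave half of each undecalcified and give the remainder your longest planned exposure. Stain both with SP347 and a negative reagent control, looking for new staining in the negatives and fading in the low-positives. Matching staining in the reagent control suggests detection background. For the decalcifier, choose Kristensen solution (1:1 8 N formic acid and 1 N sodium formate).

Is that switch certain to work? Not entirely. It causes no detectable loss in cell blocks over 24–48 hours, but that doesn't guarantee clean negatives on every instrument or equal preservation in bone.

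Grade against known status only where both controls stay unchanged. Otherwise, leave membranous-only, weak and negative answers ungraded and supply undecalcified sections.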